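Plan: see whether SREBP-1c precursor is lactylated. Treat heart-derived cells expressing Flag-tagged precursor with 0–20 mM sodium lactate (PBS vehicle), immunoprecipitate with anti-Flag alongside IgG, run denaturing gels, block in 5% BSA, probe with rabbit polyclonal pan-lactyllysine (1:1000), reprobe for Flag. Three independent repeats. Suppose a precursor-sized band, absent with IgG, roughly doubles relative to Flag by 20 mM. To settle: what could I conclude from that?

Conclusion: this would be good antibody-based evidence that the tagged SREBP-1c precursor is lactylated in these cells, and that added lactate raises the signal per unit of protein about twofold.

Reasons: the band is the right size, depends on the anti-Flag pull-down and rises relative to Flag, so greater expression or recovery does not explain it. The three repeats show whether the increase is reproducible.

Could the antibody be seeing acetyl-lysine? It would have to bind that group appreciably, and acetylation of this protein would also have to climb with lactate. Lactate can feed acetyl-CoA, but lactyl is bulkier and carries a hydroxyl, and these antibodies are normally selected to discriminate against acetyl. Lactate also directly supplies the modification being probed. Cross-reaction is therefore an unlikely explanation and does not change the reading.

Scope: the doubling is relative, and gives neither the fraction of molecules modified nor the lysines involved. Mass spectrometry of the pulled-down protein would map the sites, ready for lysine-to-arginine mutants to test function.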